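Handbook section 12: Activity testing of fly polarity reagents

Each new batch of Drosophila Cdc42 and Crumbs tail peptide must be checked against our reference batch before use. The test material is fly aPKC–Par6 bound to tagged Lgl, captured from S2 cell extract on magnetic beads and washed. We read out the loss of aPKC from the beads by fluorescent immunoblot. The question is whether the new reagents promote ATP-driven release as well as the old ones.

The essential step is to supply ADP before ATP. The stalled kinase probably holds ADP in cells, and the regulators appear to hasten its exit. Isolated complexes act largely as if that site were empty. ATP alone then releases most of the kinase within minutes, so even a dead batch could pass.

1. Suspend the washed beads in 20 mM Tris pH 7.4, 150 mM NaCl, 10 mM MgCl2 and 10 µM ADP to restore the stalled state. Start with 10–15 minutes and keep the ADP present. Both are provisional choices.
2. Equilibrate at 16 °C and remove a time-zero sample. Cooling helps you follow release, but it cannot replace loading.
3. Add 1.4 µM constitutively active Cdc42 (Q61L), 100 µM GTPγS and 100 µM peptide, with 100 µM ATP directly afterward. Do not leave the regulators on warm beads, because at 30 °C they can remove about half the complex in 20 minutes without ATP.
4. Withdraw aliquots at 2.5, 5, 10 and 15 minutes. Separate the beads at once to end the exposure, wash once in Tris-buffered saline with 0.1% Tween-20, and add loading buffer.
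5. Divide aPKC by Lgl to correct for bead recovery, then normalize to time zero. Fit F(t) = P + (1 − P)exp(−kt), with P as the unreleased fraction. Compare each batch's initial rate, k(1 − P), with ATP alone, using early slopes for slow curves.
6. Include regulators without ATP and each regulator singly with ATP to assess cooperation. An AMP-PNP control should not mimic ATP, because nucleotide-driven release needs phosphorylation.
7. Accept a run only if loading strongly suppresses ATP-only release relative to unloaded beads and the reference reagents restore it. If an early drop remains, load longer or raise ADP. This check matters because occupancy is inferred from limited kinetic data and may differ in fly preparations.
8. If batches look identical, repeat with less peptide, since saturation can conceal a weak batch.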